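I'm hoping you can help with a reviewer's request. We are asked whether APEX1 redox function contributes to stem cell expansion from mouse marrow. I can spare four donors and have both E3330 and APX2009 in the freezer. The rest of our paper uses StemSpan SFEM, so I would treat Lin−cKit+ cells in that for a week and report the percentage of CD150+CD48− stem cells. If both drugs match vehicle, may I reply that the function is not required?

No, because both drugs fail to produce a detectable defect in SFEM, and stronger dosing does not change that. Cells grown in polyvinyl alcohol (PVA) medium yield only about half as many phenotypic stem cells with either one. Your reply needs a PVA experiment, and keeping SFEM alongside will connect it to the paper.

Divide each donor's cells between the two media. Within each, set up vehicle, 5 µM E3330 and 2 µM APX2009, adjusting the doses if toxicity is more than minimal. Renew the compounds whenever you feed.

Replace your percentage with the total number of Lin−Sca-1+cKit+CD150+CD48− cells, taken on days 3 and 7. The percentage may go up even as stem cells are lost.

For each donor, drug and medium, calculate R as the treated count divided by the vehicle count. Test whether log(R in PVA) − log(R in SFEM) differs from zero across the four donors. A negative difference means that PVA shows stronger inhibition. Send the reviewer both media in one figure, and base your answer about redox function on the PVA counts.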